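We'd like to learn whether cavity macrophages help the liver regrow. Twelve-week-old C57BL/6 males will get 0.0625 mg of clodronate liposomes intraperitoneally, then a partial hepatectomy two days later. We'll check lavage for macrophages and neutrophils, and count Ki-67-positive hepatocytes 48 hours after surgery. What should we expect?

You're testing one contributor with a tool that can disable others, and when both support an outcome, their losses get added together. The calcium chelator BAPTA-AM exaggerates calcium's specific role in mitochondrial disposal this way, by also stalling the cell's general degradation pathway.

Your other contributor is the Kupffer cell, which supports regeneration and captures liposomes draining into blood. Proliferation may well fall even if cavity macrophages do nothing.

Expect reassuring lavage, with residents gone and no overt neutrophilia. Nevertheless, this dose removes most Kupffer cells within 24 hours, and apparently some omental macrophages. Any later recovery in liver counts includes TIM4-negative newcomers, so measure totals and TIM4-positive fractions at 24 hours, surgery and harvest. To implicate the cavity, postpone surgery, return 100,000–200,000 purified cavity macrophages on day eight, and look for rescue. Otherwise, describe the result as an effect of depleting several tissues.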